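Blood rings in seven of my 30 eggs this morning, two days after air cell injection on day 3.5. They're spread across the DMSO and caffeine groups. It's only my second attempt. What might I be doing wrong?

With deaths in both groups, I'd suspect the DMSO or the handling before the caffeine. Blood rings only tell you that the embryos died after forming vessels.

- DMSO may be pooling over the embryo, which lies beneath the air cell in an upright egg. Even a few minutes upright may matter, so seal each egg and lay it on its side before starting the next, then incubate horizontally. Caffeine dissolves in saline at 10 mg/ml, so you can probably drop DMSO altogether.
- The needle may be piercing the inner membrane. Pencil around the air cell and insert only 2 to 3 mm.
- Some may have been dead already, so candle before dosing.

Open the seven today, since bleeding suggests injury, while foul or cloudy contents suggest contamination. Next time, include uninjected and saline eggs. Saline deaths implicate technique, and uninjected losses above roughly 10% implicate the eggs or incubator.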